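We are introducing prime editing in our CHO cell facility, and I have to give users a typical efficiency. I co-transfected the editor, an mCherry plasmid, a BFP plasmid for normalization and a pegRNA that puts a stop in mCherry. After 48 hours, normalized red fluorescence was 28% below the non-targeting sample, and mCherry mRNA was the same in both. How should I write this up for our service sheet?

Advertising 28% editing would probably promise too much. Simply directing a nickase to a reporter can depress its protein while leaving the sequence and mRNA level unchanged. Your comparison counts any such drop as editing, even after BFP corrects for delivery.

Run matched replicates of editor plus non-targeting guide (N), editor plus pegRNA (P), and that same pegRNA plus Cas9 H840A with no reverse transcriptase (K). At 48 hours, record normalized fluorescence and harvest DNA for deep sequencing of the mCherry target. The number for your sheet is exact intended-edit reads divided by all aligned reads, with indels on their own line.

Use 1 − K/N to show users the background in CHO cells. You have to measure it yourself, since no general correction factor exists. You can also see whether 1 − P/K, a rough and unvalidated estimate of the loss due to editing, tracks the reads. If it does not, publish the sequenced value.

Until then, list only a 28% fluorescence reduction, noting that editing has not been measured and is likely lower.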